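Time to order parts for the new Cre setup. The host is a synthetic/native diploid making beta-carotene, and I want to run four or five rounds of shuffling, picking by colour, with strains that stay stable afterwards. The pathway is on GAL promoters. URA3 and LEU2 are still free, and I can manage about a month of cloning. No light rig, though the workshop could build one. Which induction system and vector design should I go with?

Go with estradiol-inducible Cre-EBD under the daughter-specific SCW11 promoter, on a drug-marked CEN/ARS plasmid. Galactose induction would tie shuffling to pathway expression. Cre-EBD leaks, so stability depends on losing the plasmid. Order pSCW11-Cre-EBD from Addgene and move the cassette if needed, which should take about two weeks.

In parallel, integrate a ReSCuES reporter at HO, since many induced cells escape shuffling. Cre flips it between URA3 and LEU2 expression, so alternating selection enriches for fresh recombinants each round. If cloning stalls, rely on colour and put Cre in pRS416, removable on 5-FOA.

Start with 1 µM beta-estradiol in log-phase cultures in YPD plus drug. Pilot 2, 4, 8 and 24 hours alongside an ethanol control, judging by switching and colour variation, since diploids show less killing. Wash, recover and plate on galactose without leucine, or without uracil in even rounds. Restreak and freeze each round's winners, and confirm them by extraction because colour saturates. Genotype them too, as the reporter records only Cre activity. At the end, cure the plasmid by passage, check its loss by PCR and retest production after about 50 generations.

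Light-controlled L-SCRaMbLE is worth the rig and chromophore only if leakiness proves troublesome.

Before starting, check that the pathway has no loxP sites left from marker recycling.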